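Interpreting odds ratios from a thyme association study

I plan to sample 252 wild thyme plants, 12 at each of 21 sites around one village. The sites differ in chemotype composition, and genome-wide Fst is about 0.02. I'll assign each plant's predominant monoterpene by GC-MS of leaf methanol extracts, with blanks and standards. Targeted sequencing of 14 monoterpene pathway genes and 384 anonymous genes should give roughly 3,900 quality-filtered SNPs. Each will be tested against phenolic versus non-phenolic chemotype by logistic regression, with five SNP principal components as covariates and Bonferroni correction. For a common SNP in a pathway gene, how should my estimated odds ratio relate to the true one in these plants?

I'll start with a thymol molecule, stored in a sealed oil gland when its leaf is picked. It waits there in transit until methanol dissolves it and halts the enzymes. Could evaporation or season misclassify its plant and pull my odds ratio towards one? That would need an appreciable fraction of plants to cross the phenolic boundary. Chemotype is strongly inherited and the profiles are distinct, so this seems unlikely, provided I recognise p-cymene and γ-terpinene as phenolic precursors.

The plant also shares ancestry with its neighbours, which could link an irrelevant allele to chemotype. With Fst around 0.02 and five components fitted, I expect residual confounding to be small beside a real pathway effect. I would check the loadings, though, since a component dominated by linked pathway SNPs could absorb the signal.

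For a common SNP chosen in advance, I therefore expect my estimate to lie near the true ancestry-adjusted odds ratio, with little systematic bias. With reasonably balanced chemotypes, its 95% interval should span very roughly a factor of 1.5 to 2 either way. Bonferroni correction leaves the estimate unchanged, although hits selected for barely passing it will tend to be overstated. If a SNP almost perfectly separates chemotypes, I would use Firth regression.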